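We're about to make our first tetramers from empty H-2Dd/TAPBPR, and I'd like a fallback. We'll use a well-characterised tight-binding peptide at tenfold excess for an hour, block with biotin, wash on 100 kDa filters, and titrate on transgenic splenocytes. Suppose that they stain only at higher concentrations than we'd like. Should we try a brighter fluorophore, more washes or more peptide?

All three leave unchanged the time allowed for one binding partner to oust another. If the resident partner holds the site in an unfavourable shape, even an excellent ligand takes over slowly, and a filter cannot strip off what remains bound.

Your resident partner is TAPBPR, so weak staining would most likely mean incomplete loading, and you might abandon a good peptide. H-2Dd still carries the chaperone after one hour, however much you wash, and its EC50 is around 2.5 times the fully loaded value.

I'd change the incubation now. Leave the tenfold excess on overnight at 4 °C, without counting on extra peptide or warmth as a shortcut. Block, wash with about 1,000 volumes of PBS, and run SDS-PAGE next to a no-peptide sample. The TAPBPR band at 45–50 kDa should disappear. If it lingers, load for longer and recheck peptide binding before washing again.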